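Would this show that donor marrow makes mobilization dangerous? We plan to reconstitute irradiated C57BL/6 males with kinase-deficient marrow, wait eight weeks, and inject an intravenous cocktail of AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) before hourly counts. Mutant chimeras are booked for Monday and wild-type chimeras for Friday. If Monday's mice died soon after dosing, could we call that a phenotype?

Best answer: A cocktail is a treatment in its own right, and doesn't inherit the safety record of its ingredients. If it harms every kind of animal, whichever group goes first will look peculiarly sensitive.

Your mutants go first, so you could blame the kinase for something that Friday's controls would suffer too. Co-injecting these doses can swiftly kill wild-type mice. The reason isn't known, and results vary from lab to lab.

Change to the tolerated schedule, with AMD3100 leading CXCL1 by 20 minutes, and check it in a few chimeras of both kinds on the same day. Set humane endpoints beforehand, observe continuously after CXCL1, and stop if there is distress. Wild types should stay well and rise roughly additively, to 10 to 14 times baseline. Confirm that before attributing anything to the mutant marrow.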